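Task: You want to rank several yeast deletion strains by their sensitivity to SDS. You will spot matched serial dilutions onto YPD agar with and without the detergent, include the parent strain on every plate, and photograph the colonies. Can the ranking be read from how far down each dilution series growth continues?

The usual approach is to score everything you see, which goes wrong when the signal is Annexin V on digested yeast. Bud scars stain there even without stress, so you need Calcofluor white to identify chitin rings and exclude the patches on them. Your readout, however, is colony growth. Nothing is digested or stained, so scar signal cannot enter it. Compare each strain's growth on SDS with its own growth on plain agar, judge that loss against the parent's, and rank the strains as usual.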